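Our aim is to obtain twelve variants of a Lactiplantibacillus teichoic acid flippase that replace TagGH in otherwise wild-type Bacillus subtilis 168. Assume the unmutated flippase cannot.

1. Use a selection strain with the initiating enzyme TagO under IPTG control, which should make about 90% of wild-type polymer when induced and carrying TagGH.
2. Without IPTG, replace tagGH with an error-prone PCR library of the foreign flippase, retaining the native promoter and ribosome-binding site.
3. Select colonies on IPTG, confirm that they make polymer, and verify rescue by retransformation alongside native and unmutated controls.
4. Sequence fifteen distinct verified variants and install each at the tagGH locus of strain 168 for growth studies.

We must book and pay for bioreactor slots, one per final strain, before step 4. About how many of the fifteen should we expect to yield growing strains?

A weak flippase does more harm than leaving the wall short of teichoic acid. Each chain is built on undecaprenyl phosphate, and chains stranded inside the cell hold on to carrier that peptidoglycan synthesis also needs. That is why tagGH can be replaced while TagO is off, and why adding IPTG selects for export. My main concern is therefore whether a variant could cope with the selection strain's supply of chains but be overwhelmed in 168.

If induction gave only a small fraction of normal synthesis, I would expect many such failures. Does the 90% figure exclude that? It describes finished polymer in cells with efficient TagGH. If later steps limit how much reaches the wall, output could look nearly normal while TagO starts considerably fewer chains than it does in 168. It does not tell me how quickly carrier would be trapped behind a slow exporter.

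Nor should I assume that the variants have room to spare. They descend from a protein that cannot do the job, small improvements are commoner than large ones, and selection asks only for a colony. Many could sit just above the survival threshold, where even a modest increase in supply would be lethal. The polymer check and retransformation establish rescue only with inducible TagO.

I would plan for many, possibly most, of the fifteen to fail, and would not pay for twelve slots yet. First install each variant in a strain with native tagO and an inducible spare copy of tagGH, then plate with and without inducer. Book slots only for those that grow without it and tolerate removal of the spare copy.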